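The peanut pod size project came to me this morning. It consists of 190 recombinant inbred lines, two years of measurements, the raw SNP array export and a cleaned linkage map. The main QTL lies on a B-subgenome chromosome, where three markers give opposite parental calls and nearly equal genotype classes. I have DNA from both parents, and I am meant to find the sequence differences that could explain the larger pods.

A quick table of parental alleles could describe genes that one parent does not possess. Peanut is allotetraploid, and a B segment can be overwritten by its A counterpart. My three probes might be reading A in that parent while still mapping perfectly well. That explanation rests on thin evidence from another crop, so I need to check my own material.

I will start with the raw export, since cleaning would have removed the best clues. With markers in physical order, do adjacent ones fail in one parent and a consistent half of the lines? If so, I will score that block as present or absent and compare pod sizes. Three working markers inside it would not reassure me.

Next I will amplify A and B together across bases that separate them, and Sanger sequence each parent's product. Mixed peaks indicate both copies, whereas A bases alone suggest loss of B. Long-read depth near zero over B and double over A would then support replacement. If both copies are there, I can compare alleles as planned.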